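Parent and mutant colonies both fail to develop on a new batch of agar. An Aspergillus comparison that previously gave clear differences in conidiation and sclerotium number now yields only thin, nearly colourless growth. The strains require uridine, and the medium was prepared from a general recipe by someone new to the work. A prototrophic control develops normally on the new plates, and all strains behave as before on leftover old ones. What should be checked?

Check first whether uridine was added, because a general recipe wouldn't include it. Both auxotrophs fail, the prototroph develops and the old plates still work, which points to a missing or inadequate supplement. The thin growth probably comes from spore reserves and traces in the ingredients. Even media with yeast extract often supply too little.

Ask the preparer to show you what was weighed and from which bottle, alongside the old recipe. The usual level is 5 to 10 mM uridine, or about 1.2 to 2.4 g/L. If it was added, the next likeliest problem is the amount, such as a units slip or a dose copied from a yeast recipe, which would be far too low. Then check whether uracil was substituted or whether the old medium contained both, as many do. An old or mislabelled stock is less likely, and making it fresh covers that.

The quickest test uses the suspect plates themselves. Spread 0.5 mL of filter-sterilised 500 mM uridine onto a 25 mL plate to give about 10 mM, and let it soak in. Inoculate parent, mutant and prototroph on this, on an untreated new plate and on an old plate. Restored growth within two or three days confirms the cause.

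If uridine doesn't rescue them, check the full genotypes for a second shared requirement, such as pyridoxine, biotin or arginine, that the old recipe supplied. After that, compare the pH, normally about 6.5 for minimal medium, along with the nitrogen source and trace elements. Failing that, remake the old recipe with the original stocks.

For the real comparison, pour a fresh batch, adding sterile uridine once the agar has cooled to about 55°C, and discard the data from the failed plates. Match the old concentration exactly and use one batch for all strains, since pyrimidine supply can shift conidiation and sclerotium numbers even when growth looks normal. Writing the supplement into the recipe with a tick box should prevent a repeat.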